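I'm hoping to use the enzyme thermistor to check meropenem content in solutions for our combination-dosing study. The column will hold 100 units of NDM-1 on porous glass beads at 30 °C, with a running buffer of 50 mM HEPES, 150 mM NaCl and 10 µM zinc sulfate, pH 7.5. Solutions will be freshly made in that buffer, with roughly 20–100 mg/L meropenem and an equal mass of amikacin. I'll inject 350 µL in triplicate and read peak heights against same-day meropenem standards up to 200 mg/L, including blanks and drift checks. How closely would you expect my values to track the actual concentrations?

Let's follow the meropenem from the vial. We could lose some to hydrolysis or attack by amikacin's amines, but both drugs are below about 0.3 mM and the solutions are fresh at pH 7.5. Losing even 5% should take hours or longer.

At the column, our largest sample delivers roughly 90 nmol, against a nominal capacity of 100 µmol per minute. Even with considerable activity lost on immobilisation, we have ample reserve. Ring opening and the accompanying buffer protonation produce heat, equally per molecule in samples and standards.

Could amikacin add heat or suppress ours? It has no beta-lactam ring for NDM-1 to open. It could adsorb to glass, but 150 mM salt weakens that attraction, and dilution heat should be tiny in matched buffer. It also binds zinc too weakly to be a likely inhibitor with zinc continuously supplied, and modest inhibition would barely affect conversion with this much enzyme.

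We should therefore track actual meropenem concentrations closely, roughly within 5% over most of the range and perhaps 10% near 20 mg/L, where baseline noise matters more. I would expect no meaningful amikacin bias, so we can proceed as planned.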